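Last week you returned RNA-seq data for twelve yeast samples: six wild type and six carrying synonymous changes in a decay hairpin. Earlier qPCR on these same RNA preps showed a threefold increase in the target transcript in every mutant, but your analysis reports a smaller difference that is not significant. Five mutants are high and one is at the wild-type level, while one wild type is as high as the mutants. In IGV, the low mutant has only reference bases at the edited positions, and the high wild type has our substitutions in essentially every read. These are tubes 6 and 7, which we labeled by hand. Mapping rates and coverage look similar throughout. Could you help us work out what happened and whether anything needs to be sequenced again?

Tubes 6 and 7 were almost certainly swapped. Each carries the other's genotype and the expression level to match, and one misassigned sample in each group would shrink the difference and inflate the variance. Because qPCR on the same preps was high in every mutant, the swap probably happened afterward, during aliquoting, library preparation or sample sheet entry. Nearly pure alleles in each library argue against mixing.

You should not need to sequence anything again. First, tabulate reference and edited read counts at those positions for all twelve samples, and compare the tube labels with the submission form and index assignments. If the other ten match their labels, reassign these two by genotype and rerun the differential expression analysis. Keep the raw files unchanged and record the correction in the metadata and methods.

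It is also worth running the analysis without 6 and 7. Five per group should comfortably detect a threefold change, and agreement will show that the conclusion does not depend on relabeling. If the corrected effect is still smaller than by qPCR, check whether the substitutions cost you mapped reads by aligning the mutants to an edited reference.

Before reusing those two RNA preps, Sanger sequence an RT-PCR product across the hairpin from each, since the stock tubes may be mislabeled too.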